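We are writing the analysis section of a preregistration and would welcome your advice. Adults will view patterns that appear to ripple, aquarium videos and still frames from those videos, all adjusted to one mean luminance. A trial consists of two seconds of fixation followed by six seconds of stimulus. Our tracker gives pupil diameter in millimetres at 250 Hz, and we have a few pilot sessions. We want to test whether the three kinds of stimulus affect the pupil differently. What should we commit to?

Your most important commitment is this primary outcome, applied to all three conditions:

Score = mean diameter from 0 to 6 s − mean prestimulus diameter.

It is common to write off the first second or two as a reaction to light. However, stimuli of equal luminance can produce different responses from around 350-500 ms. Your ripple patterns may cause a short constriction while the videos cause dilation. A delayed window would catch mainly the rebound and inflate the ripple score.

Register these supporting steps as well.

**Onset.** Keeping the brief period before the curves separate weakens the comparison only slightly. If you exclude it, fix the cutoff from your pilot sessions, expecting something near 350 ms.

**Direction.** Regress diameter on time, diameter = a + b × time, from approximately 400 to 650 ms. Test b between conditions within participants. It can be clearly negative even when the mean is close to zero.

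**Time course.** A six-second average will mute a short dip, so add separate means for the first two and last four seconds. Promise uncropped curves and a statement of whether the conclusion survives dropping the first second. Inspect raw diameters wherever curves level off, as values approaching 8 mm suggest a ceiling.

**Image controls.** Give every ripple pattern a counterpart that does not ripple but retains its luminance, colours and shapes, preferably also its contrast and spatial frequency.

**Experience.** Once recording ends, obtain each person's motion rating for each image. Contrast those who saw a particular image ripple with those who did not, which keeps the physical stimulus fixed. Verify that gaze was comparably stable in both groups.

These latencies rest on little evidence, so confirm them in your pilots before registering. Overlapping curves do not show that the light reflex is over, and it may dominate longer if the stimuli are brighter than fixation. Contrast remains a possible explanation for the dip, so make any claim about perception conditional on your controls.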